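A bacterial biosensor is supposed to stay dark until its inducer appears. If its activator protein, BjaR, is made too generously, the reporter comes on regardless, and much of the dependence on inducer is lost.

A light-driven enzyme placed in cilia is supposed to test whether the messenger cAMP acts specifically there. Under prolonged illumination, however, the cytosolic control changes brain organoid development too, possibly because production overwhelms the boundary. Oversupply seems to loosen control over when one component acts, and where the other does.

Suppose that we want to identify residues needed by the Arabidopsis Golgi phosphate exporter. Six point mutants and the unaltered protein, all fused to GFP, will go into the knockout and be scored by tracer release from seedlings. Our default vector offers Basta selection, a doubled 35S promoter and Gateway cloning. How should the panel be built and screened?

The default would rank variants at a dose where normal restraints may fail. The exporter, like BjaR, would be in surplus, and the Golgi, like the cilium, might no longer be the only site of action. Active variants could then resemble dead ones, and dispensable residues be scored as essential.

Strong overexpression of this exporter can increase efflux as much as deletion, probably through a faint plasma membrane pool. Rescued growth and predominantly Golgi fluorescence give no assurance against it.

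1. Use the native promoter, keeping at least two lines per construct with transcript levels near wild type.
2. Load tracer for two hours, wash cold, and measure the fraction released, including wild type and knockout.
3. Require normal efflux from the unaltered fusion before scoring mutants.
4. Reserve 35S constructs for separate gain-of-function tests, in wild-type leaves against empty vector.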